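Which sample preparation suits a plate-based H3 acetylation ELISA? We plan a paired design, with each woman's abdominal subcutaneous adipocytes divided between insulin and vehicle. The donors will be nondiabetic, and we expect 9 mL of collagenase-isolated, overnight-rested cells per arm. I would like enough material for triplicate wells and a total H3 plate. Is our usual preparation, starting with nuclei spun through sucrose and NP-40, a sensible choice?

It could leave you short, because its yield from fat cells varies between specimens. Extract the whole cells with acid and you get double or triple the protein, including virtually all the H3 and about 70% or more of the H2B.

Drain each portion, add 0.33 M sulfuric acid and Dounce at once with five strokes. Only then deal with the oil, lifting it off after 10 minutes at 250 × g. Keep both the pellet and the watery layer, mix them in a clean tube and rotate for 2 hours at 4°C. Centrifuge for an hour at 100,000 × g, also at 4°C. Adjust the supernatant to 25% trichloroacetic acid, hold it on ice overnight, repeat that spin and give the pellet four ice-cold acetone washes.

Begin with acid equal to the packed-cell volume. That amount is a guess, so confirm recovery by blotting H3 and H2B in matching cell equivalents of whole cells and extract.

Budget for roughly 100 µg per arm. Staining suggests about two-thirds is histone, but can overstate it. Put both arms straight into acid and keep your total H3 plate for normalization.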